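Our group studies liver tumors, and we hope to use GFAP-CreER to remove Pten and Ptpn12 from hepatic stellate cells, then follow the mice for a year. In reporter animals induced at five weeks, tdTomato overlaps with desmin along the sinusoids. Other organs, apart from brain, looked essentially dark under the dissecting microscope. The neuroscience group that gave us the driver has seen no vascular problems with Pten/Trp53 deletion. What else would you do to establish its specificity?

What stands out is that you are pairing Ptpn12 loss with Pten loss without an endothelial marker in your panel. GFAP-CreER can recombine in a few skin endothelial cells, too sparse to notice under a dissecting microscope. Ptpn12 loss combined with loss of Pten, Trp53 or both can transform them, and with all three gone, expect angiosarcoma in almost every mouse of a susceptible line. Your colleagues' Pten/Trp53 cross would not reveal this.

Begin with fresh reporters given your exact induction regimen, and keep an uninduced group. Take liver, the remaining organs, mediastinum, and skin from the head, distal limbs and around the anus. Section the dark tissues as well.

The decisive step is to stain every tissue for CD31 and work along the vessels asking whether any lining cell is red. Start with skin, even though your interest is liver. Include PROX1 to recognize lymphatic vessels, remembering that hepatocytes also express it. Use confocal imaging and ERG to assign nuclei, since stellate cells and pericytes lie directly against endothelium.

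Express the result per site as labeled endothelial cells over endothelial cells examined. If none of N is labeled, the 95% ceiling is approximately 3/N, or 0.1% for 3,000 cells. Distribute that effort among animals and sections, as positives may be grouped together.

If you find labeling, stain for Cre together with CD31 to see whether the driver remains active. Examine the experimental mice regularly for dark skin lesions, which could cut your year short. Work up any vascular tumor by histology, immunostaining and PCR for the recombined alleles. Malignant tissue that expresses CD31 and lacks PROX1 supports angiosarcoma, and you can test its lineage by making the same deletions with Tie2-CreER.

This risk is established for just one line, mainly on FVB. Your counts will show whether your mice share the labeling, while only follow-up will show whether tumors result.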